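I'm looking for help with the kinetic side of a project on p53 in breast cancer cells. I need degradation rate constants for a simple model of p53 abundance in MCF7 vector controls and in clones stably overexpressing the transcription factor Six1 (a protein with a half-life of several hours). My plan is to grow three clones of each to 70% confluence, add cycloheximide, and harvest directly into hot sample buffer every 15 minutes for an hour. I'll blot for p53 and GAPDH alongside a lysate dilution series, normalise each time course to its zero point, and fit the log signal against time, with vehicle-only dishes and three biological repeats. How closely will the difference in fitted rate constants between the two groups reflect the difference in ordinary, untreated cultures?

Cycloheximide stops translation elongation within minutes, after which each protein decays from its existing pool. The slope of log p53 signal against time therefore gives its degradation rate constant, and normalising to zero removes differences in starting abundance. In unstressed MCF7 cells, the p53 half-life is roughly half an hour, so your sampling covers a useful range.

Six1 synthesis stops too, which could erase the contrast between groups if Six1 disappeared during the chase. With a half-life of, say, three to six hours, however, roughly 80 to 90% remains at your last time point. The overexpressing clones stay well above the controls throughout, and the loss is smaller still at the earlier points.

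The fitted difference should therefore be a good estimate of the difference in untreated cultures, within the precision of blotting and clone-to-clone variation. Use the dilution series to keep the fitted bands within the linear range, take k as the negative slope of the natural log signal, and compare groups with clones as the independent units.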